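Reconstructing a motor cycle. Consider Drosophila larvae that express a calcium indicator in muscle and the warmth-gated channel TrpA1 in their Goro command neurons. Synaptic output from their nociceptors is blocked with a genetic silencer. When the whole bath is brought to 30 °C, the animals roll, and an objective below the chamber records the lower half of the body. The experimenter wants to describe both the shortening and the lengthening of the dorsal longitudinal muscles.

The standard approach is to record rolls as they come and rely on seeing both phases. Its weakness is that the trigger can favor one of them. When light through the objective excites nociceptors, larvae roll toward that input and mostly display contracting muscles. Here, however, an evenly warmed bath drives Goro directly, and the nociceptors cannot transmit. There is no nociceptive signal from the objective's side, so ordinary collection is appropriate.

Film at around 60 frames per second until both views are well represented. Note the direction and visible phase of every roll, and count a muscle as active when brightening accompanies shortening. To compare animals turning at different speeds, express time as (t − t0)/T, where t0 marks the centering of a middle segment's ventral midline and T is the interval until its return.

Average the contracting and relaxing recordings separately. The former give recruitment times, and the latter show lengthening as muscles emerge from the bend. Together they describe the cycle, apart from the interval inside the bend where individual fibers cannot be resolved.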